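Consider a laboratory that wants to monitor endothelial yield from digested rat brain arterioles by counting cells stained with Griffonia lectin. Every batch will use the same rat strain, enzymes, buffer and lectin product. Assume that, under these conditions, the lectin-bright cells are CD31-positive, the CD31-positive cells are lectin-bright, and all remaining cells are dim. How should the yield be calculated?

The lectin count can be used directly. Trouble arises when this lectin labels smooth muscle and spares endothelium, as it does in rat brain arterioles dissociated with Liberase TM and trypsin and stained in EDTA buffer. Outcomes vary by laboratory, which is why each should check against CD31. Here the two markers identify the same cells under the working conditions, so that requirement is met. Keep the protocol fixed, and multiply the lectin-positive fraction of live single cells by the total live cell count to obtain the endothelial yield.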